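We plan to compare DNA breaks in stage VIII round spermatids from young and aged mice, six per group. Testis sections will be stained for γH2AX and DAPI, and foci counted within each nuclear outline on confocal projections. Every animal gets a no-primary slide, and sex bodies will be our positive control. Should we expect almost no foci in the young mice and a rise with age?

Autofluorescence in old tissue is the obvious worry, but a no-primary slide from every animal will expose that. I am less sure about treating everything inside an outline as belonging to the object outlined. When two structures touch, blur and projection merge them, and any antibody bound to one is credited to the other.

A spermatid's acrosome lies tightly against its nucleus. If it stains, even your young mice could show many foci, and an age difference in acrosome shape could imitate or hide a change in damage. Neither control would warn you. Omitting the primary removes unwanted binding too, and sex bodies show only that the intended target is recognized.

So I can't promise a low baseline, because anti-γH2AX may cross-react with the developing acrosome. This is unconfirmed, and some labs see no such signal in round spermatids, so check your own sections. Add peanut agglutinin at about 5 µg/mL to mark acrosomes, with sequential acquisition and single-stain controls. Take stacks of normal testis at about 0.3 µm spacing, and look in individual planes for γH2AX that follows the cap.

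If it does, count within the DAPI mask minus the acrosome mask, dilated by your measured blur, and compare each animal's results with and without masking. If it doesn't, keep the whole nucleus. Should you go on to elongating spermatids, check them separately and match steps, since steps 9–12 carry genuine γH2AX.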